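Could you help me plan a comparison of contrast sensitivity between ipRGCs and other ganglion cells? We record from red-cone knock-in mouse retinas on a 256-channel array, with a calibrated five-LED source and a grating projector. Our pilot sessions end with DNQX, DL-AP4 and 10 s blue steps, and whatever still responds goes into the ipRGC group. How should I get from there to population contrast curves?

Fix the grouping first. Your drug step may catch only a third of putative ipRGCs, probably mostly M1, because weak melanopsin currents seem to need synaptic drive to affect spiking. The rest would land in your comparison group.

Add a second classifier before the drugs. After 90 minutes of dark adaptation, interleave melanopsin-high and melanopsin-low spectra, matched for both cone opsins and both bright enough to saturate rods. Give ten 10 s steps of each, with 80 s dark gaps. Accept units firing more to the high spectrum in the last 5 s or the following 10 s (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s.

Put units passing either test in the ipRGC group, since the two sets barely overlap. Then fit drug-free contrast responses per unit and compare groups within each retina, also showing blockade-positive and spectral-only cells separately.

Results differ between labs, and perhaps a third of positives could be false, so check your classification in melanopsin-knockout retinas before interpreting the curves.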